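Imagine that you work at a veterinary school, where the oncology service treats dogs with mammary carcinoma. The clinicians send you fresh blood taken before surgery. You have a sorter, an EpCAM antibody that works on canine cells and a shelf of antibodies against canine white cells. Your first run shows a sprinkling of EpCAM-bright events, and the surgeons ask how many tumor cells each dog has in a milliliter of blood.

Most of you would begin by throwing out everything with CD45. But a protein on a cell's surface need not have been made there. Human carcinoma cells can acquire CD45 from leukocyte vesicles, and that gate throws them out too. We can't assume the frequency in dogs, so you must look.

Put your T cell, B cell, NK cell, monocyte and granulocyte markers in one color. In people, we use CD3, CD14, CD16, CD19, CD20 and CD56. You will need a validated canine counterpart. Give CD45 a different color.

Now picture three tubes for your live, nucleated, EpCAM-positive cells. The first takes those with neither lineage staining nor CD45. The second takes those with CD45 but no lineage staining. The third takes everything lineage-positive. Why save that one? Because tumor cells can wear CD3, CD14 or CD16 as well.

Examine the last two tubes under the microscope and, ideally, look for copy-number changes. Run healthy dog blood for background. Then add tubes one and two to the confirmed cells in three, divide by blood volume, and show the surgeons each subset too.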